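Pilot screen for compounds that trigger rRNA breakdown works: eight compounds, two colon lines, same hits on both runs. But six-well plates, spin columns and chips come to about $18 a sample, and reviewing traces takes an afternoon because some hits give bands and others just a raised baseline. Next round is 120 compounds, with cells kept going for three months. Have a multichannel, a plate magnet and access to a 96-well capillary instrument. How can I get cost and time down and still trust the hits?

Move to 96-well cultures, magnetic bead extraction and the capillary instrument. Roughly $4 to $7 a sample is a reasonable target, depending on local prices.

Start with 10,000 to 20,000 cells per well and your pilot exposure time. Spin plates before removing medium, since floating cells may hold most of the damaged RNA. Use a guanidine-based bead kit, elute in 15 to 20 µl and run a high-sensitivity assay. Validate with your eight pilot compounds first, moving to 48-well plates if yields are poor.

One dose in both lines on two separate days makes 480 samples, or six plates with vehicle and two pilot hits as controls on each.

Export the traces and calculate the fraction of signal above 200 nucleotides lying outside fixed 18S and 28S windows, which captures both bands and raised baseline. Call hits above the vehicle median by three robust standard deviations in both runs, and inspect only hits and failures. Flag low-yield wells separately because they may be your strongest killers. Confirm hits with a dose response and your column method.

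Before scaling up, run a mycoplasma PCR on both pilot cultures. Drug-induced breakdown in clean cells is usually diffuse, like your raised baseline. Sharp bands can come from apoptosis, but also from infection, even with intact vehicle controls. If positive, repeat the pilot in clean cells before choosing controls. Infection or drift could also change the patterns over three months, so bank tested cells now, test monthly and before confirmation, and thaw fresh vials every four to six weeks.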